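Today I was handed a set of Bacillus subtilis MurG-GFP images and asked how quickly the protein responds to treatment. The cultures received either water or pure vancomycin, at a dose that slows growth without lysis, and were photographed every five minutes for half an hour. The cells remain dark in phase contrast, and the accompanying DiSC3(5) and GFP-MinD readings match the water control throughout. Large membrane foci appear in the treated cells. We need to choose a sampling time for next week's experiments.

I will plot the fraction of cells with large foci against time, using one size and brightness threshold for both treatments, and choose the earliest point on the plateau.

Large foci would be ambiguous if depolarization were possible, since it clusters fluid domains and MurG along with them. I would then need the small foci and cytosolic signal to tell the responses apart. Here the only drug is vancomycin, and both readouts show an intact potential. Counting large foci answers the timing question, so I will go ahead.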